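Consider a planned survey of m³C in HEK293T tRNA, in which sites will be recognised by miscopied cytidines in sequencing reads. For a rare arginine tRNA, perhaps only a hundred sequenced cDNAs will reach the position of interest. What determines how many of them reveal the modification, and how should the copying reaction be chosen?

Use ProtoScript II at 42 °C in its supplied buffer with 1 mM dNTPs. Suppose N cDNAs reach the position, a fraction f meet m³C, a fraction t of those continue, and a fraction m of those miscopy. Assuming negligible background, informative reads number Nftm.

Choosing HIV-1 reverse transcriptase for its error-prone reputation overlooks t. In one synthetic m³C context, the ProtoScript II reaction has higher t and similar or slightly higher m, making the product larger. It also detects nearly all established human tRNA sites. Choose it, and count only reproducible mismatches that AlkB treatment reduces.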